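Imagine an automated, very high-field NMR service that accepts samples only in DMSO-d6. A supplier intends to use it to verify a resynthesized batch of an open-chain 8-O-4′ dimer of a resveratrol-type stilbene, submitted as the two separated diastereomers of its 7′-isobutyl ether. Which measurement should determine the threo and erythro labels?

Couplings in hertz are independent of field. Resveratrol and pterostilbene dimers of this kind give practically equal H-7′/H-8′ couplings in DMSO-d6, about 6–7 Hz, so a stronger magnet cannot separate them. Their C-7′ and C-8′ shifts differ by about 0.5 and 1 ppm. Offsets between spectra can be equally large, so both samples need identical conditions and referencing. Label the one with both carbons downfield threo, as precedent indicates. Try acetone-d6 on another instrument, and keep that label provisional unless its coupling proves the larger there.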